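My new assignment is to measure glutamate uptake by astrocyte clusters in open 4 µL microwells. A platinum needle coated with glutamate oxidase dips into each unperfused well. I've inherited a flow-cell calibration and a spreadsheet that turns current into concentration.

The needle reports hydrogen peroxide, and nothing flushes these wells. Any buildup would masquerade as unconsumed glutamate. I'll keep the spreadsheet only if an enzyme-free needle stays nearly silent and cell-free wells read properly, allowing for drying.

Substantial peroxide means modeling both species. I'll measure its clearance rate kP separately, then fit hours of background-subtracted, volume-corrected current: I·V/V0 = a·exp(−kP·t) + c·exp(−kt). Here k describes glutamate loss to cells and enzyme together, so the enzyme's part must come off. This is unproven here, so I'll assay the wells afterward.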